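Does a full-sized response require a full set of parts? The receptor US28 signals continuously, and cells can keep signalling strongly when it has become too scarce to see on a protein blot. Probably a small amount is nearly enough to saturate the next steps in the pathway.

Similarly, mice can perform memory tasks normally when a gene deletion has removed a receptor's currents from many neurons in the relevant brain region. The unaffected neurons may be sufficient. In each case, performance overstates what is present.

**Exercise**

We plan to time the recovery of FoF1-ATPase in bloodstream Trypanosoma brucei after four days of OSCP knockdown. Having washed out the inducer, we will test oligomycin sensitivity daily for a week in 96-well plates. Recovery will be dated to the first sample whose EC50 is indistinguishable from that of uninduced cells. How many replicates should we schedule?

**Solution**

Replication depends on the size of the signal, and this signal comes from cell viability, which a fraction of the machinery can support. Returning ATPase is like the scarce receptor or the unaffected neurons: a little may restore nearly normal performance. Oligomycin's EC50 differs only about twofold even after strong depletion, so the gap could soon sink into noise, and recovery would be dated too early.

Change the probe before fixing the number. Carboxyatractyloside blocks the ADP/ATP carrier that provides the enzyme's substrate, and can open a gap of tenfold or more. The explanation is uncertain, and its use for following recovery needs a pilot.

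Test both drugs on perhaps three independent inductions, with ten threefold-spaced doses, reaching millimolar levels for carboxyatractyloside. Calculate replicate numbers from the scatter of log EC50 ratios and the smallest shift you need to detect. Because shift size does not measure complex abundance, confirm the recovery date with blue native immunoblots.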